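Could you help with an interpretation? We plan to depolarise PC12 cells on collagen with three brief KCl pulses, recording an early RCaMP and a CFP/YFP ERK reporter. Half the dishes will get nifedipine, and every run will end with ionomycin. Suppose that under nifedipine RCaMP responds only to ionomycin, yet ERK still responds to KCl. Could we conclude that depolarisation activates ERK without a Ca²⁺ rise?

That claim rests on seeing nothing in the very condition where any remaining signal would be weakest. A binding sensor changes little when its target stays far below its Kd, so a partial block can pass for a complete one.

Early RCaMPs have a Kd near 1 μM, and nifedipine leaves some routes of Ca²⁺ entry open. You could therefore credit a Ca²⁺-independent pathway with the work of small spikes. Ionomycin shows only that a flood is detectable. In KCl-pulsed MIN6 cells, H89 can flatten RCaMP while spikes persist, probably for this reason. For your cells and drug, it is a suspicion to test.

Establish whether spikes remain with a high-affinity indicator such as YC-Nano50 (Kd about 50 nM). Co-express it with RCaMP in sister dishes, omitting the ERK reporter because their colours overlap. Apply the same pulses with and without nifedipine, keeping the drug in every wash, and confirm that both indicators follow the untreated pulses. Reversible, pulse-locked YC-Nano50 rises beyond those from buffer changes would mean that RCaMP is missing spikes. If neither responds, verify that YC-Nano50 isn't saturated at rest, and then report no detectable spikes.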